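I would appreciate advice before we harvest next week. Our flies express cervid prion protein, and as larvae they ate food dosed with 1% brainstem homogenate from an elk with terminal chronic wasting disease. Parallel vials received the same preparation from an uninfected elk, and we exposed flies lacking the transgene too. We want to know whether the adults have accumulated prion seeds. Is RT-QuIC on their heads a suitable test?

Yes, go ahead. Head RT-QuIC misleads when larvae have eaten infected blood or plasma, which can impair movement and shorten life while leaving no detectable seeds. Your larvae received concentrated brain, for which the assay works.

Homogenize equal numbers of age-matched heads from each group, run replicate wells alongside a known positive, and apply your usual fluorescence threshold. Seeding confined to the transgenic flies given infected brainstem indicates accumulation. The exposed flies lacking the transgene will tell you whether leftover inoculum contributes any signal.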